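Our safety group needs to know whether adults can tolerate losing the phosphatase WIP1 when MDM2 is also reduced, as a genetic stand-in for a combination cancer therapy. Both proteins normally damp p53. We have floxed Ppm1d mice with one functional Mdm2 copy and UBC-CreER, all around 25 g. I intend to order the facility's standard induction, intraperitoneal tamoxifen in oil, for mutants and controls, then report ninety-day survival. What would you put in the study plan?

A quick survival curve could blame your targets for deaths that depend on how you injected. In mice with poorly restrained p53, intraperitoneal tamoxifen in oil can cause severe gut injury while identically dosed controls remain healthy. Those controls miss the problem because it takes both the sensitive genotype and the procedure. Subcutaneous delivery can avoid the injury without sacrificing recombination. Support comes from a small amount of work on E3-dead MDM2, so test it in your cross as follows.

1. Have subcutaneous dosing added to your protocol. This is the change that matters most.
2. Prepare tamoxifen at 20 mg/mL in oil. Volume equals dose divided by concentration, so inject 150 µL (3 mg) on the first day and 100 µL (2 mg) on each of the following three. Use a fresh dorsal site each time and check that nothing seeps out.
3. Start with a handful of mutants and Cre-positive wild types, weighed daily. Take tissues 5 and 10 days after dosing begins.
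4. Verify deletion by allele-specific PCR, stain for p53, and include a Cre reporter if possible. A full conditional Mdm2 knockout, if available, should be losing weight around day 4, showing that the drug was delivered.
5. Stain for p21. In the MDM2 model it rises in gut and spleen near day 5 and recedes by day 10 despite high p53, with liver and pancreas following later. Your timing may differ. Run plasma lipase, ALT and AST even when weights are steady.
6. Enroll both sexes in the main cohort, allowing for genotype-independent hernias in males at about two months. Report these apart from other losses.
7. Recheck deletion on day 90, since cells that escaped it can refill tissues.

If mutants decline early, compare the two routes with dose and recombination matched. Illness under both is much stronger grounds for a safety warning.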